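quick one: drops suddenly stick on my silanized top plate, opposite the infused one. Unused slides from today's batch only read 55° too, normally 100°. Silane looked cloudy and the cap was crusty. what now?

Your silane has almost certainly hydrolysed from moisture getting into the bottle. The cloudiness and crust fit, and 55° on unused slides points to a failed coating rather than oil from the infused plate. Retire the bottle and remake the batch.

- Use an unopened or known good bottle, with fresh anhydrous solvent if you coat from solution. Filtering or adding extra won't rescue the old stock.
- Start with new slides if possible, since polymerised residue is hard to remove. Clean and dry them, activate with plasma or UV ozone, and coat straight away.
- Test one or two slides first. You want about 100° again, and a drop that slides as it used to.
- If fresh silane also fails, check that water spreads flat on the activated glass. If it does, suspect wet solvent or high humidity.

To keep working today, use a slide from an older good batch. Rain-X on clean glass is a reasonable stopgap if the exact chemistry doesn't matter. Flag any data taken with today's plates.

Send the old bottle to hazardous waste and don't force the cap, since chlorosilanes release HCl and can build pressure. Store the replacement in small aliquots under dry nitrogen or argon, and let them reach room temperature before opening.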